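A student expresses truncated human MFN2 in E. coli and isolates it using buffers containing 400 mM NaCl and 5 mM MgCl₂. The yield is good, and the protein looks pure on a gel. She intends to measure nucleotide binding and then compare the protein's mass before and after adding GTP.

Why will her measurements mislead her? The protein retains bacterial nucleotide and is already mostly dimeric, so she will underestimate binding capacity and induced assembly.

How should she prepare it instead? She should omit magnesium, using 1 M NaCl for lysis and Ni-NTA and 800 mM for overnight dialysis. She should introduce 5 mM MgCl₂ and 150 mM KCl only during gel filtration.

What would demonstrate success? Light scattering should show monomers near 50 kDa. Because these could still contain GDP, HPLC must also find no nucleotide after denaturation.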